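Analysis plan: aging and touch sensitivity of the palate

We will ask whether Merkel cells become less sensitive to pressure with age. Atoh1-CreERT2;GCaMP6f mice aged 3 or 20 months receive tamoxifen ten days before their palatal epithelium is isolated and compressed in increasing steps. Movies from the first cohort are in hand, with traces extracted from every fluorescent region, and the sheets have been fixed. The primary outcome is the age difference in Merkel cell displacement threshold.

Thresholds will be attributed to Merkel cells only for individual cells confirmed as keratin 8 (K8) positive. In adult oral epithelium, Atoh1-CreERT2 can label mostly other cells, which also respond to compression. Pooling fluorescent regions could therefore turn a change in those cells, or in labeling, into apparent Merkel cell aging.

1. We will stain the fixed sheets for GFP and K8. For each age, specificity equals double-positive cells divided by GFP-positive cells, using areas where borders are unclear. Evidence on this driver is limited, so our own staining will decide whether we keep it.
2. We will match stains to movies and retain K8-positive bodies about 9–12 µm wide, excluding irregular patches and cells that never recover.
3. After registration and background subtraction, we will derive thresholds from (F − F0)/F0, where F0 is baseline fluorescence, and compare ages with the mouse as the experimental unit.

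Unmatched traces will be reported as responses of labeled epithelial cells. If specificity is poor, later cohorts will use VGLUT3-Cre, validated at both ages.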